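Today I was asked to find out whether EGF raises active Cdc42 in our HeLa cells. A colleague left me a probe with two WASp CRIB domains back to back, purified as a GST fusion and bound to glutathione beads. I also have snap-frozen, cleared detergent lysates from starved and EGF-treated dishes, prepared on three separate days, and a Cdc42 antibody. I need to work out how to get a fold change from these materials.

The doubled CRIB makes me pause briefly. Expressed in living cells as a relocation sensor, that arrangement can settle on the plasma membrane before stimulation, which matters when membrane fluorescence is the readout. My probe is on beads in cleared detergent lysate, and I will be measuring captured Cdc42 with an antibody. There is no resting localization to spoil, so I can use the beads as they are for an ordinary pull-down.

First I'll thaw the lysates on ice, confirm that the buffer contains magnesium and protease inhibitors, and match their protein concentrations. Speed and cold matter most here, because Cdc42 keeps hydrolyzing its GTP after lysis. I'll save a small portion of every sample as its input.

Next I'll prepare the standard controls by loading one spare aliquot with GTPγS and another with GDP. The first should give a strong band and the second very little. That tells me the stored probe still recognizes the active state. Beads carrying GST alone will show any nonspecific sticking.

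Then I'll add equal amounts of probe to equal amounts of lysate and rotate them at 4 °C for about 45 minutes, handling each day's starved and treated pair together. After three quick washes in cold buffer, I'll elute in sample buffer and blot the eluates and inputs for Cdc42. The antibody identifies the GTPase, so any Rac that the beads capture won't be counted.

Using unsaturated exposures, I'll subtract local background and divide each pull-down band by its input band. The fold change is that ratio for EGF divided by the same ratio for the matching starved sample.

Finally I'll plot all three fold changes with their geometric mean. If the controls behave and the treated ratios are consistently higher, I'll report that EGF increases active Cdc42 at this time point.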